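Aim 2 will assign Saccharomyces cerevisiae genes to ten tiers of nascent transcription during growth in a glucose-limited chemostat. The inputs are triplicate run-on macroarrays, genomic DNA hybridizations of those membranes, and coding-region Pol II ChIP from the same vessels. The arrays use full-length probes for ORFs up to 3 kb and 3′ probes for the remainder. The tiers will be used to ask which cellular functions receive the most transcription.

Genomic DNA normalization leaves short genes overrated, and aligning the probe classes alone preserves that gradient. We will therefore remove any length dependence exceeding that of ChIP, whose trend we assume is biological. Both normalized log2 datasets will be z-scored across shared genes and fitted against ORF length by lowess (initial span 20%), separately within each probe class. Tiers will be assigned on run-on z minus the gap between the curves (run-on minus ChIP). As support is limited to one platform, we will first confirm that our curves differ.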